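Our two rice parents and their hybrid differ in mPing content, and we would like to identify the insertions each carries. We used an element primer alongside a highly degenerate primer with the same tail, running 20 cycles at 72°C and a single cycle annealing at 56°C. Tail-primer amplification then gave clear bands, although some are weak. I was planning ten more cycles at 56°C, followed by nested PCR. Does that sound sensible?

These bands arise when the element primer repeatedly copies flanks and the degenerate primer then lands once on a copy. Background takes two landings, which are apparently rare enough that junctions dominate. Ten additional permissive cycles would erode that advantage, creating the very need for nesting.

Use one to three, and strengthen weak bands in the tail reaction instead, up to 29 cycles. Expect genuine insertions, though support outside maize is thin. Verify that reamplified one-primer controls lack bands, the hybrid shows parental bands, and cloned products span mPing's boundary.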